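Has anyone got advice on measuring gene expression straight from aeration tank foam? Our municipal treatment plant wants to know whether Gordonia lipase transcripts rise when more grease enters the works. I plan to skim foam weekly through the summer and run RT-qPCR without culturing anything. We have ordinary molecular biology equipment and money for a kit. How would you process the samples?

I would start with lysozyme and the RNA Solo column kit. On cultured Gordonia, that gives visible ribosomal bands in the great majority of preps. Shaking with steel beads, the obvious treatment for stubborn biomass, usually doesn't.

Foam is a mixed community on a different substrate, so try the recipe on three independent skims before summer. Put around 10 mg of wet biomass from each into 100 µL of 40 mg/mL lysozyme, keep it at 37 °C for 60 minutes, extract and look at a gel. You want enough RNA for your assays and a 23S:16S ratio over 1.

If that fails and the material forms greasy clumps, repeat with two washes first: 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl. Also add 10% SDS at lysis in 10 µL steps until the liquid clears. This rescues Rhodococcus grown on frying oil, so it is worth trying on foam.

Other bacteria will contribute bands, so confirm a Gordonia-specific transcript after DNase, against a no-RT control. Then use whichever version passes for the entire season.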